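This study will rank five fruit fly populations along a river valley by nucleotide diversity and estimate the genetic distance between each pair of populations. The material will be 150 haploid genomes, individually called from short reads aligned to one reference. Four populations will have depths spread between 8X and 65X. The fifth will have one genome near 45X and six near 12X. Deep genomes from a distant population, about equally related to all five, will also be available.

**Distances.** We will quality-mask each genome separately. The distance for a pair will be its number of differences divided by the number of sites called in both members, invariant sites included. Each genome's distance to the reference will be calculated in the same way.

**Site selection.** The main analysis will impose no panel-wide completeness threshold. In data of this kind, incompletely called sites are disproportionately variable, and variation is lost even if one genome is allowed to lack a call. Requiring every genome in a large panel removes most variation and leaves each genome closer to the reference than to any other sample.

**Diagnostic plots.** We will plot within-population distance and reference distance against mean depth, both unfiltered and restricted to fully called sites. For plots that pool populations, we will use distance to the distant panel, so that ancestry does not masquerade as a depth effect. The restriction will be judged by retained per-site diversity and any shift toward the reference. A flatter line will not count in its favor, because the line can flatten as bias grows.

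**Genome selection.** Shallow genomes understate distance even when they are nearly complete. We will retain those above the depth at which the unfiltered curve levels off, then replot. A mean above 25X works for such flies, but our plot will determine the value.

**Estimates.** Among retained genomes, π will be the mean within-population distance and Dxy the mean between-population distance. For the fifth population, we will average the distances from its one deep genome to its shallow genomes. We will report this relative to the average for depth-matched pairs in a well-sampled population, an approach that relies on having that deep genome.

**Reporting.** A modest slope is expected to remain, and a bias common to all genomes could go undetected. We will rank two populations only where their difference exceeds the effect of the remaining slope across their depths.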